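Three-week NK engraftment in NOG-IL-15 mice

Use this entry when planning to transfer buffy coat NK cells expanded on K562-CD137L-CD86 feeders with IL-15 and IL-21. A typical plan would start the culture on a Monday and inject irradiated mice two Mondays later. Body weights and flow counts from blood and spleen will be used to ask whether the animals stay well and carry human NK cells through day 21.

The early weights reflect irradiation, handling and the condition of the injected cells. Cells that remain in cytokines until harvest cause a drop 24–48 hours after transfer. Mice usually recover, but irradiation makes the drop worse, and some donors' cells make it drastic. Step 3 prevents this and is the most important part of the schedule.

1. Start the expansion on Monday, culture day 0. This puts the first days after transfer in the working week, when the mice are easiest to watch.
2. On Thursday, day 10, irradiate all mice with 0.9 Gy, including a vehicle group. This is a workable dose four days ahead of transfer, whereas the strain copes poorly with 1.5 Gy.
3. On Friday, day 11, wash the cells and reseed them in medium without any cytokines. The weekend provides a rest within the required 2–4 days. Recipients of rested cells keep their weight and have no detectable human IFN-γ in plasma. The cells persist at least as well as unrested ones and remain active against Daudi lymphoma with anti-CD20.
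4. On Monday, day 14, weigh each mouse to establish its baseline. Harvest, wash and count the cells.
5. Inject ten million cells intravenously, or vehicle for controls. A single dose yields more NK cells in blood and spleen than two doses of five million.
6. Weigh daily through at least Thursday and apply the approved humane endpoints, since protection has not been shown for every donor. Low CD69 on the cells cannot replace weighing, because it is not an established predictor of tolerability.
7. Compare any loss with the vehicle group to locate its source. If both groups fall similarly, review irradiation and handling. If only cell recipients fall, try a longer rest or another donor first. If weights hold, continue to the blood and spleen counts 21 days after transfer.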